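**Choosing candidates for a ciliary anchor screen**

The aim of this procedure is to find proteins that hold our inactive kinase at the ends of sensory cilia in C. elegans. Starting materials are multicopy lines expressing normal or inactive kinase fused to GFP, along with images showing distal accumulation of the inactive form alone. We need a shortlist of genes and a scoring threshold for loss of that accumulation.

A shortlist drawn up now could send you hunting for an anchor that does not exist. GFP itself might retain the locally concentrated mutant while leaving identically labeled wild type unaffected. Evidence for this is sparse, but checking costs less than screening.

1. **Retag both kinases before choosing genes.** Check the GFP variant and substitute an unrelated monomer such as mScarlet, retaining promoter, linker and position. Extra GFP lines would share any artifact.
2. Establish similar expression and rescue by the new wild type, so the four constructs are comparable.
3. Profile the cilia and score background-subtracted mean tip signal over background-subtracted mean shaft signal. Require mutant enrichment beyond variation between lines with each tag.
4. Suspend the screen if the tags disagree. Either could mislead, so consult an epitope-tagged mutant at native expression.
5. If accumulation persists, co-image a transport marker, since stalled machinery would suggest different candidates.
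6. Then shortlist tip and transport genes, setting the threshold between the confirmed mutant and wild-type score distributions.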